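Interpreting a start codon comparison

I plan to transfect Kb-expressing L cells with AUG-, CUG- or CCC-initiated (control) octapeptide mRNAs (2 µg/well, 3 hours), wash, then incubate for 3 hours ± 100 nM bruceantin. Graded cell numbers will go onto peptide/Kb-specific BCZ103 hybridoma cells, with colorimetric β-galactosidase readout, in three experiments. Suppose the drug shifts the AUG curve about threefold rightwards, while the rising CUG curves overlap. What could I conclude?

My first question is whether the CUG curves could overlap because the assay has hit a ceiling. A saturated hybridoma would hide a fall in peptide, but these curves are still rising with cell number, so the response has room to move. Saturation could instead occur per presenting cell, with each already displaying more than enough peptide. However, CUG normally yields less peptide than AUG, and the AUG cells visibly respond to the drug. Unless the CUG cells prove the more potent stimulators, that explanation is unlikely.

Next I consider peptide made during the three hours before bruceantin is added. Those complexes will persist and dilute any inhibition, as will recovery of translation if the drug is washed out for coculture. Both messages share this schedule, though, and AUG still shifts threefold. To erase a comparable effect, CUG translation would have to finish much earlier than AUG translation, which I have little reason to expect from nearly identical RNAs. The unchanged CUG curve also argues against general toxicity or impaired presentation causing the AUG shift.

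Provided the CUG signal clearly exceeds the CCC background, I would conclude that CUG-initiated peptide production is relatively resistant to 100 nM bruceantin, while AUG-initiated production is inhibited. That supports a mechanistic difference between the two initiation events. I would report the shift as roughly threefold lower stimulating activity per cell, since it need not equal the change in translation rate. It does not establish complete resistance or identify the initiating tRNA.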